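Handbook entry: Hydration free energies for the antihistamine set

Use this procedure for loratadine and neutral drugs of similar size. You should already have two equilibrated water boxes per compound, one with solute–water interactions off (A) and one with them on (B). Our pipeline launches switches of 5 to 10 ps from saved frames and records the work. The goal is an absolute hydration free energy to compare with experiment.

Much of the work wasted in rapidly inserting a large molecule comes from water that leaves too late. Linear coupling cannot react to this delay, whereas enveloping distribution sampling can.

1. Leave soft cores enabled, as the two techniques complement each other.
2. Record ΔU = U_B − U_A in both boxes. Its means μ and standard deviations σ define the range to cross, so make sure singular overlaps do not dominate them.
3. Assign s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B) and E = (1−λ)μ_A + λμ_B. This is the decisive step, because negative s makes ΔU track E, clearing water earlier.
4. Ramp λ evenly in each direction under U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)]. Accumulate work from the full λ derivative, since E also varies.
5. Add E(1) to the Bennett estimate to undo the final energy shift.
6. Plot ΔU against λ beside a linear control. The two directions should lie closer together, which needs checking because only one force field supports the method so far.
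7. Extend switches whose work distributions scarcely overlap. Around 1 ps is too short for either approach.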